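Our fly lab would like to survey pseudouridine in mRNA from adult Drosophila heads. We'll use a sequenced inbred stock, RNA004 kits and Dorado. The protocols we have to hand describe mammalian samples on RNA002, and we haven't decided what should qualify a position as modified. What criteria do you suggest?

Those protocols detect their target through a flaw in older technology, and a borrowed test of that kind can go quiet once the flaw is fixed.

They look for pseudouridine misread as C, which RNA004 may barely do. I suspect you would miss real sites and conclude that fly heads have few. Results vary among labs, so check with fly-sequence oligonucleotides, modified and unmodified. Low mismatch with strong Dorado signal only in the modified version would confirm the problem.

Set no mismatch minimum, and don't score Cs as modified. At non-variant sites with 20 or more reference-matching, classified reads, calculate Dorado's modified fraction. Subtract the rate for the same 9-mer in unmodified in vitro transcripts, analysed identically, and keep sites reaching 20%. Call them high confidence only with independent support, such as chemical mapping of head RNA.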